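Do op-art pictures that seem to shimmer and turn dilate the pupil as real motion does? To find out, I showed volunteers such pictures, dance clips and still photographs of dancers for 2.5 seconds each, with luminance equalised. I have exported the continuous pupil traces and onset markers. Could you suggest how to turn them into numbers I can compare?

Subtract each trial's prestimulus baseline and average the entire 2.5 seconds in all conditions. This choice matters most. Resist the custom of deleting the first second as light reflex, because categories may split after only 350-500 ms. Illusory motion can bring a quick constriction, and measuring just its aftermath could wrongly suggest that op art simply dilates the pupil. At most, remove the initial overlap seen in pilot data.

Then fit diameter = a + b × time across roughly 400-650 ms and compare each volunteer's slopes. A downward slope uncovers constriction that averaging can hide. Present the traces in full, noting whether a one-second cut would change your answer.

To explore the cause, record responses to rearranged pictures that appear stationary but preserve luminance, colour, shapes and, if possible, contrast and spatial frequency. Gather motion ratings afterwards, and compare people who disagree about the same picture, provided their gaze was similarly steady.

Neither the timing nor the perceptual explanation is firmly established. Check the former on your screen, particularly with bright onsets, and let the controls decide the latter.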